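A fluorescent reporter virus is meant to show how much of a culture is infected. I read that when the virus fuses and kills cells, they go dark, though some stay attached. The most advanced infections then score as uninfected, unless one also looks for clusters of nuclei.

Nissl stain is used to find neurons when scoring gene delivery. After a heavy spinal dose of vector, some of the highest expressers lose the stain, possibly because protein synthesis is disturbed. Delivery is understated unless those neurons are found another way.

My note on both: the process being measured erases the sign by which its targets are recognised.

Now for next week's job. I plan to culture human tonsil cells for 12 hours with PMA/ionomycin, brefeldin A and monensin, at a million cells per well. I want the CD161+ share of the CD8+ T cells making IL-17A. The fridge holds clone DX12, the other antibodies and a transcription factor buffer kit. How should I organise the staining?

I too would be reading an identifying mark after hitting the cells hard, and such marks can vanish. Stimulation corresponds to the virus or vector, and surface CD161 to the fluorescence or Nissl stain. Surface CD161 does fall sharply under these conditions, so staining it before fixation would make my share too small.

The remedy differs, though. Those cases need a second way of finding the cells, whereas CD161 apparently moves inside, where DX12 can recover at least some signal. I couldn't have deduced that from my reading.

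So I'll stain for viability, CD3 and CD8 first, then fix, permeabilize and block Fc receptors. DX12 goes in with anti-IL-17A, in permeabilization buffer, for 30 minutes at 4°C, followed by two washes. I'll treat unstimulated cells identically and label the result as surface plus intracellular CD161.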